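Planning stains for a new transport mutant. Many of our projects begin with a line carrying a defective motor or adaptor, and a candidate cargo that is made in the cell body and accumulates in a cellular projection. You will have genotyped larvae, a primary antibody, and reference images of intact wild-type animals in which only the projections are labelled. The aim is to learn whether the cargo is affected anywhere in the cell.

1. Choose detection that reveals cargo in wild-type cell bodies. This matters most. A dye-conjugated secondary can miss it in every genotype, and residual delivery keeps projections bright, so affected mutants look normal.
2. Split the larvae after the primary. Give one set conjugated secondary, whose sharp, roughly linear signal suits projections and fine puncta.
3. Wash, postfix and reblock the others. With washes between, apply biotinylated secondary at 1:250 overnight at 4°C, preformed avidin-biotin-peroxidase complex (each component 1:100, azide-free) for 25 minutes, and fluorescent tyramide at 1:50 for 20 minutes. Each enzyme deposits many fluorophores, exposing sparse cargo. Finish with cold buffer washes.
4. Pilot both stains on wild type, since the benefit is not established for every cargo. Adjust dilution and time until cell bodies stand out while signal is still rising, then fix those conditions for all genotypes.
5. Test specificity in cargo-deficient larvae. Omit the primary to expose secondary binding and endogenous biotin or peroxidase.
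6. Score compartments separately, avoiding fold changes from tyramide because brightness is not proportional to protein.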